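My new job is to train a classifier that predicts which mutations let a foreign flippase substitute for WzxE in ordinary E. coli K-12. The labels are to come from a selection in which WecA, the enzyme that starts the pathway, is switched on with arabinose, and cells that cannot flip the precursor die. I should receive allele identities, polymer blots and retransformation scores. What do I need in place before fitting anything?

Most people would label every retransformed, polymer-positive allele functional. I won't, because in pneumococcus most Cps23BJ flippase variants passing those checks with induced entry fail with native entry. My model could learn rescue that only holds under selection.

I need each allele placed at the wzxE locus with wecA under native control, covered by an induced wzxE copy. I'll request dilution spots on our intended medium with and without inducer, including native and unmutated foreign controls. Only alleles that grow uninduced, then grow and make polymer after that copy is deleted, will get positive labels.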